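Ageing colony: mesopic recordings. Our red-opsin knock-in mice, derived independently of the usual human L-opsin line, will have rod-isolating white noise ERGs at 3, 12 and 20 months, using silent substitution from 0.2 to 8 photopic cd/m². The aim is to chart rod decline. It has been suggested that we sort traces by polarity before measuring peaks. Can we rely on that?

Without sorting, inverted, cone-like responses at brighter levels can contaminate rod curves. Sorting is a reasonable precaution, though no guarantee.

1. Pilot this line, since laboratories disagree about the inversion. Record matched rod and cone responses twice at both luminance extremes.
2. Overlay signed impulse responses on identically processed steady-background noise, because chance deflections can mimic reversal.
3. If an inversion repeats above noise, locate its onset and classify traces against dim rod and flipped cone templates. Avoid r², which discards sign.
4. Report inversions separately, and chart ageing from repeatable, normally shaped responses.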